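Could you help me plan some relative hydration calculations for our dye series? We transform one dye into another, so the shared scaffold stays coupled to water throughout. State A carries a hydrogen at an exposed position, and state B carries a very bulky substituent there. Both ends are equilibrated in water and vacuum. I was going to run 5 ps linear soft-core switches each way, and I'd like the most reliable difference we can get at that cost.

First, give the water leg an enveloping distribution sampling path with negative s and a traveling offset, retaining your soft cores:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

E = (1−λ)μ_A + λμ_B

s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B)

Here μ and σ are the mean and standard deviation of ΔU = U_B − U_A in your equilibrated ends. Compute them with the switching energy definitions, checking that singular contacts don't swamp them.

Your substituent needs a new cavity just as a whole solute would. Linear growth leaves water there until late, wasting work. On this path, that water pushes ΔU above E and triggers earlier repulsion.

Next, try α = −10 and nearby values against linear coupling, choosing the lowest (⟨W_forward⟩ + ⟨W_backward⟩)/2. The molecular support comes from whole-solute hydration, so verify the gain for your design.

Then advance λ uniformly both ways, with offset changes counted as work. Add E(1) to the A-to-B Bennett result before subtracting the vacuum leg. Use longer switches if work overlap stays poor.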